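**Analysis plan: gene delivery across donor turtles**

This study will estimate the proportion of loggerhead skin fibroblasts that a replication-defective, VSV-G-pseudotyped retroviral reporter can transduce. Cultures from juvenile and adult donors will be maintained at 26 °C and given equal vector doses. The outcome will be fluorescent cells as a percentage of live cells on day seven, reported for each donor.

Estimates will come from cultures exposed to vector at 37 °C for 16 hours, at biosafety level 2, then refed and returned to 26 °C. Infection at the maintenance temperature would understate achievable delivery, because these cells transduce poorly there, compared with around one in three when warmed. No temperature pilot is required.

Vector-free wells with and without warming will document recovery, and the warmed ones will define the fluorescence threshold. Any culture inadvertently infected at 26 °C will be reported separately, and its infection repeated at 37 °C.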